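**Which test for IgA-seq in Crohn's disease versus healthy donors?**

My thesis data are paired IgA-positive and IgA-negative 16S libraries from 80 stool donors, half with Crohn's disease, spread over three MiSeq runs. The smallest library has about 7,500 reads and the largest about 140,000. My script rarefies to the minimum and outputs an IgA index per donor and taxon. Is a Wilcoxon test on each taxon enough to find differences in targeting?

**Accepted answer**

Wilcoxon cannot take covariates, and you need one that your script throws away. A donor with 80,000 positive and 10,000 negative reads looks balanced after rarefying, yet the index may still reflect that eightfold gap, possibly because rare variants were already lost from the smaller library. How much this matters is poorly documented, so check it directly.

Add a column from the pre-rarefaction totals: `rel_depth = log2(positive reads / negative reads)`. That donor gets 3. Inspect it by diagnosis and run.

After filtering sparse taxa, test rel_depth and run with PERMANOVA on Euclidean distances between index profiles, followed by diagnosis, permuted within runs. Then replace Wilcoxon with `index ~ diagnosis + rel_depth + run + age + sex`, control the FDR and bootstrap your hits.

Show the fits with and without rel_depth, and be wary of taxa that drop out. Crohn's disease can alter overall coating, so compare the new column with your sorter counts and IgA-positive percentages too. If its values hardly overlap between diagnoses, you must resequence or acknowledge that depth and disease are inseparable.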